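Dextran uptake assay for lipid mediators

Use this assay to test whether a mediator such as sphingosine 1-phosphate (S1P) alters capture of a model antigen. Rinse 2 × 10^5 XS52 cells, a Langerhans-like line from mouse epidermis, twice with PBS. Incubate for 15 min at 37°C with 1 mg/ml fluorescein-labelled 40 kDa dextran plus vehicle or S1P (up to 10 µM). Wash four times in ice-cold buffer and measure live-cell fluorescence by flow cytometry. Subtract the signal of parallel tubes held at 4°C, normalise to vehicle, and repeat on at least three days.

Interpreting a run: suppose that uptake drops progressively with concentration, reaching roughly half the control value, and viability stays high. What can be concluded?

The 4°C subtraction removes surface-bound dextran, so the remaining signal represents active internalisation, and high viability argues against toxicity as the cause of its decline. XS52 is a long-term line and could respond differently from primary dendritic cells, but that bears only on extending the finding to them. Vehicle and treated tubes contain the same cells, so culture history cannot account for a graded difference between them.

Conclude that S1P inhibits dextran uptake by XS52 cells in a concentration-dependent manner, by about half at the highest concentration, indicating reduced antigen capture in this Langerhans cell model. Report the mean percentage of vehicle at each concentration, with its variation across days.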